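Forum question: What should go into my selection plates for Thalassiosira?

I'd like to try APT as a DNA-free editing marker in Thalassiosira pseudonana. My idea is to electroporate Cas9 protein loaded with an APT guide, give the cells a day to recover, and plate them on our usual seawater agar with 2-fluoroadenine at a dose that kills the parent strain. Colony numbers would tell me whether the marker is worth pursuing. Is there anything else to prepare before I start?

Best answer: Pour a second set of selection plates containing adenine, and compare the two sets in your first experiment.

In Phaeodactylum, cells plated a day after APT editing give far more 2-fluoroadenine-resistant colonies when adenine is present. Leaving it out costs nearly all of them. That is easy to miss, since APT is the enzyme that salvages adenine, and the helpful dose barely lets wild-type cells grow. Whether Thalassiosira behaves this way is not established, but with drug-only plates you could abandon a working marker.

1. Prepare your selection agar with and without 5 µg/ml adenine, keeping the drug concentration identical. The Phaeodactylum recipe uses 10 µM 2-fluoroadenine, but use the dose that kills your own parent strain.
2. Electroporate one sample with the APT ribonucleoprotein and another without guide.
3. Let both recover in nonselective liquid medium for 16 to 24 hours.
4. Divide each sample equally between the two agars. Splitting a single transformation keeps differences in delivery out of the comparison.
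5. Incubate under your normal growth conditions until colonies can be counted.
6. Pick several colonies and examine both APT alleles by allele-specific PCR and sequencing. An allele that gives no readable result stays unconfirmed.

If the guide-free cells grow, or your picks turn out to be unedited, look at the drug batch and the plating density. If nothing grows anywhere, look at delivery and cell viability. Equal yields of edited colonies on the two agars mean that the supplement is optional for you.

If adenine gives more edited colonies while the control plates remain clear, make it part of your selection recipe, and judge the marker by the yield on those plates. Keep growing your parent stocks in ordinary medium.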